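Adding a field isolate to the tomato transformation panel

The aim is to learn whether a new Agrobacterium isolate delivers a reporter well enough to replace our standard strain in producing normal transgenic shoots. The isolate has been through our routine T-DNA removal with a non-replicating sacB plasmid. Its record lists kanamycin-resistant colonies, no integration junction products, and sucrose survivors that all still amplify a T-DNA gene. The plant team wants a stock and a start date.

Records like these arise when the donor disappears without recombining, while native resistance lets unchanged cells grow. Having never acquired sacB, those cells also survive sucrose. They will still cause galls, and further picking is unlikely to help, so postpone the plant work.

1. Test the parent's antibiotic sensitivity so that selection is meaningful.
2. Build a borderless, replicating pVS1 donor to give recombination longer. Between 1 kb arms flanking the entire T-DNA, place an FRT-bounded cassette carrying spectinomycin resistance and sfGFP. Mark the backbone with sacB, eforRed and another resistance gene to expose persistence.
3. Culture about eight transformants individually overnight without drugs to permit plasmid loss.
4. Select on M9 with spectinomycin and 10% sucrose. Purify green, non-red colonies, because sucrose alone lets some carriers through.
5. Confirm replacement with external primers, excise with Flp, cure the Flp plasmid and sequence. Unintended Ti plasmid damage could distort the comparison.
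6. Check for absence of galls alongside the parent, then test reporter delivery separately.

Yields are uncertain, so set the date after verification.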